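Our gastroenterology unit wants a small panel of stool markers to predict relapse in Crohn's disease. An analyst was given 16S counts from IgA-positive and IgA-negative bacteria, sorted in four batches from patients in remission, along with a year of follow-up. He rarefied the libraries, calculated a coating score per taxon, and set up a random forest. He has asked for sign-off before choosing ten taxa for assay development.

Most people would first cross-validate the forest and take its top features. However, a technical signal that accompanies relapse throughout the dataset will pass cross-validation too. One such signal is the gap in raw depth between a patient's two libraries, which can affect coating scores after rarefaction. Its cause and usual magnitude remain uncertain, so sign-off should wait for these steps.

1. Recover the totals from before rarefaction and compute rel_depth = log2(IgA+ reads / IgA− reads). Display it by outcome and batch. If the outcomes barely overlap, no model can rescue the panel, and the libraries need resequencing to comparable depths.

2. From rarefied proportions plus a pseudocount, calculate index = −(log pos − log neg) / (log pos + log neg). Discard taxa absent from 75% or more of any batch.

3. Run PERMANOVA on Euclidean distances between patients' profiles, testing rel_depth and batch. Test relapse after both, shuffling within batches.

4. Screen candidates with index ~ relapse + rel_depth + batch + age + sex, under false discovery rate control. This step matters most for what enters the panel. Require bootstrap support and a consistent sign across batches.

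5. Plot each candidate against rel_depth within outcomes. Set aside any whose association disappears on adjustment, among patients of similar imbalance, or without zeros. Repeat with log2(pos/neg) and a half-read pseudocount, because tiny pseudocounts turn single reads into large scores. Watch for environmental taxa that look uncoated and shift by batch, as they may be contaminants.

6. Compare rel_depth with sorted cell counts and the IgA+ percentage. Patients nearing relapse might really coat more bacteria, so give the unit both adjusted and unadjusted rankings.

Only then train the forest, repeating the selection inside each training fold. It should outperform a model given just rel_depth and batch before anyone pays for an assay.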